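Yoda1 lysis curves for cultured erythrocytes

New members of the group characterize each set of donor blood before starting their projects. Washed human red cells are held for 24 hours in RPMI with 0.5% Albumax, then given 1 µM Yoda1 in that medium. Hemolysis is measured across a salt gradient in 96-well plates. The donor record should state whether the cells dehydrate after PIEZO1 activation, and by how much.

The usual approach is to borrow the 30-minute incubation used in saline and add an hour or two for safety. That is still too short. Dehydration in RPMI/Albumax emerges at around 6 hours, so a normal donor could be recorded as unresponsive.

1. **Dose early in the day, and collect at 0.5, 3, 6 and 24 hours.** Hold the cultures at 37 °C. Do not abandon the run when the first two collections match vehicle, because that is expected. The medium has only 0.42 mM calcium, which probably slows Gardos-mediated potassium loss.
2. **Run about four donors, each with a vehicle tube for every collection.** Baseline fragility varies between people and can change in culture.
3. **Treat an extra aliquot in saline for 30 minutes, beside its own vehicle.** Use 1 µM Yoda1 in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. A shift here shows that the drug works while the cultures still look unchanged. If this also fails, examine the stock and assay.
4. **Pipette 10 µL of cells into 250 µL at each tonicity.** Spin after 5 minutes and read the supernatants at 415 nm, where released hemoglobin absorbs.
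5. **Fit a four-parameter sigmoid to each curve.** Its midpoint is C50. Record C50(treated) − C50(vehicle), which turns negative because dehydrated cells tolerate more dilution.
6. **Back up late shifts with pellet weights.** Fragility is indirect, so calculate (wet mass − dry mass)/dry mass, allowing for trapped medium. Check also that more potassium left than sodium entered. Microscopy is no substitute, since echinocytes come and go before measurable dehydration.
7. **Add intermediate collections on the next run.** Our schedule rests on little evidence and marks only first detection, so take the onset and effect size from your own cells. Repeat this check for fresh blood, higher doses, extra calcium or PIEZO1 variants.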